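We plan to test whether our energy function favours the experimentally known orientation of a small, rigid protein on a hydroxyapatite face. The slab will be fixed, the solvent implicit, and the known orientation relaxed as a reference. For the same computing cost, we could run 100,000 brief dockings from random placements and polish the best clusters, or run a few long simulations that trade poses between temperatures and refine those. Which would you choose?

The choice turns on the fact that your reference doesn't have to be found, whereas anything capable of beating it does. Many brief searches sound thorough, but each inspects only the area around its start. Narrow, deep minima can slip between them, leaving a preselected answer undefeated.

On your slab, an orientation that matches charged side chains to the lattice might be just such a minimum. If the function wrongly prefers it and you never sample it, you'll declare the function sound. Random-start docking of two proteins can miss deeper false funnels at this sample size. A repeating surface may be easier to cover, so treat the risk as plausible but unproven for your system.

I'd take the second route, replica exchange followed by refinement, because polishing clusters can't exclude basins that were never entered. Begin with three temperatures, tuned so that the protein is mostly adsorbed at the coldest and mostly detached at the hottest, with about one swap in four accepted. Restrain its height so that it can't drift away. Run four simulations from independent random starts, and refine the non-clashing poses from the cooler two levels with the reference's protocol. You should see repeated adsorption and release, and the same orientations populated in every run. Accept the function provisionally only if you do, and if the known orientation's basin is still clearly the deepest.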